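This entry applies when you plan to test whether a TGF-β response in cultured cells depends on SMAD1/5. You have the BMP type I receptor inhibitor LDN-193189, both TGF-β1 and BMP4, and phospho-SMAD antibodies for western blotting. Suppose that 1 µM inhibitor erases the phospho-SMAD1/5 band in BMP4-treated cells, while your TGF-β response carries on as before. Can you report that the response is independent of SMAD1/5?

Most people would first point to the blank BMP4 lane as proof of inhibition. However, in MDA-MB-231 and NMuMG mammary cells, 1 µM LDN-193189 blocks SMAD1/5 phosphorylation induced by BMP4 and only partly reduces that induced by TGF-β. What remains could be driving your response.

Why does some survive? TGFBR1 activates the BMP type I receptor ACVR1, which phosphorylates SMAD1/5. Inhibited ACVR1 might still recruit SMAD1/5 for inefficient phosphorylation by nearby TGFBR1. Alternatively, this dose might not fully inhibit ACVR1 once TGFBR1 has activated it. You need not choose between these possibilities, because the fix works under either.

1. Combine 1 µM LDN-193189 with a low dose of the TGFBR1 inhibitor SB-431542. This is the essential change. With 2 ng/ml TGF-β1, use 0.25 µM SB-431542 in MDA-MB-231 or 0.125 µM in NMuMG. Keep it low, because 10 µM abolishes SMAD2 phosphorylation as well.

2. Harvest at the phospho-SMAD1/5 peak, typically about one hour after adding TGF-β. In these two lines the signal later returns to baseline unaided, so an empty late lane does not demonstrate inhibition.

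3. Blot for phospho-SMAD1/5 and phospho-SMAD2. In these lines, the combination removes detectable induced phospho-SMAD1/5 and largely spares phospho-SMAD2. Induction of ID1 and ID3 falls sharply, while induction of the SMAD3 target JUNB persists.

4. For other ligand doses, or for non-mammary, endothelial or primary cells, carryover is not established. Compare cells given 1 µM LDN-193189 with and without TGF-β at the peak. A stronger phospho-SMAD1/5 band with TGF-β reveals a residual response. Take the doses above as starting points, and confirm that phospho-SMAD2 is spared.

5. Measure your response again under the combination, and base your conclusion about SMAD1/5 on that experiment.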